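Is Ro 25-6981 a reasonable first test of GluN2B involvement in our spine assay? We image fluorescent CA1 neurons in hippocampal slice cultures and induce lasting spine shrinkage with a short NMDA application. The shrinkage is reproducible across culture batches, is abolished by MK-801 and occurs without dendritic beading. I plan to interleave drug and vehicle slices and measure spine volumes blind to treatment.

Agonist binding to GluN2B can shrink spines without any ion flow. Where that happens, shrinkage survives both pore blockade and allosteric inhibition by Ro 25-6981, and testing GluN2B takes a glutamate-site competitor such as conantokin-G.

However, MK-801 abolishes your shrinkage, which points to a requirement for current through the channel. A drug that reduces GluN2B current is therefore a sensible test. Go ahead with Ro 25-6981 against vehicle, keep it present through induction and treat animals as replicates. Reduced shrinkage would support a contribution from GluN2B-containing receptors.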